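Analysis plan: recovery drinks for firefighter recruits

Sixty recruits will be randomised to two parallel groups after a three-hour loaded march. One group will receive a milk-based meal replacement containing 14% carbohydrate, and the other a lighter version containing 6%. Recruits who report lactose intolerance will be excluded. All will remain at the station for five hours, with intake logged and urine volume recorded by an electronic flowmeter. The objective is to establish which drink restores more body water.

The primary outcome will be water consumed minus urine, stool water, and sweat and respiratory losses. Water consumed is drink mass less solids, plus water from anything else taken.

Intake minus urine is insufficient because exertion may impair carbohydrate absorption, and unabsorbed carbohydrate carries water into stool. Randomisation cannot balance a loss caused by the assigned drink, and the lactose exclusion does not prevent it.

Staff will therefore weigh every stool separately from urine and note its consistency. Recruits who pass none will contribute zero. Stool water will be calculated at both 75% and 90% of stool mass. We will compare group means and display every recruit's value, since a few cases of diarrhoea could outweigh a whole group's urine savings. A drink will be declared better only if its advantage holds at both percentages.

Following a day low in fermentable carbohydrate, breath hydrogen and symptoms will be recorded at baseline and every 30 minutes as signs of malabsorption. Nude mass, plasma osmolality and plasma volume will serve as cross-checks, and a next-morning call will capture later diarrhoea.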